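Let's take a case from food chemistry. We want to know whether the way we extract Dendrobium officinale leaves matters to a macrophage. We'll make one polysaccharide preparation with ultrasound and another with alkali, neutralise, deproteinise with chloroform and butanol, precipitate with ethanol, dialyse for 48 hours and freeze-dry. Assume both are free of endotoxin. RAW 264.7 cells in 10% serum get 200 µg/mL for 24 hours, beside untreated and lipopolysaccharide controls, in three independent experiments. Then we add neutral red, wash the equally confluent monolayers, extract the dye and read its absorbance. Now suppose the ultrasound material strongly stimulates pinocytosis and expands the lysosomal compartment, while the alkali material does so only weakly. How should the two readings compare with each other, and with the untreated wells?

We should see the highest absorbance with the ultrasound material, while the alkali material should read only slightly above the untreated wells. Neutral red enters living cells and is trapped in their acidic compartments, so more pinocytosis and a larger lysosomal volume leave more dye for us to extract. Could cell death distort that order? We would need substantial killing, which is unlikely with dialysed polysaccharides at 200 µg/mL in serum. Dead macrophages also tend to wash off, and our monolayers are equally confluent. We can therefore read the difference as more dye per cell, with the ultrasound preparation the stronger stimulant by this measure.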